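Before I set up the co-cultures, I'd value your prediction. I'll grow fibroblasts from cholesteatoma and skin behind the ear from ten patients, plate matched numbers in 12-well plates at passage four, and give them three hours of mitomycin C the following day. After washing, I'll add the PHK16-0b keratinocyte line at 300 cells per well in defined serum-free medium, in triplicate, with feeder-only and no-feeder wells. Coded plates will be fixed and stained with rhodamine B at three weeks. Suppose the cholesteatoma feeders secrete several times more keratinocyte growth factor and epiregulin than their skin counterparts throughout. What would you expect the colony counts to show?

Both factors stimulate keratinocyte growth, and at 300 cells per well feeder support matters, so my first expectation is more colonies on cholesteatoma fibroblasts. Could using an immortalised line create that difference artificially? It would have to favour those feeders through a response that normal keratinocytes lack, yet these factors act through FGFR2b and EGFR, which normal keratinocytes use too. The same line also goes onto both feeder types, and any reduced dependence on growth factors would tend to narrow the gap. So I'd still expect more, and probably larger, colonies on cholesteatoma feeders, though not necessarily several times more, with fewer on skin feeders, fewest without feeders and none in feeder-only wells.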